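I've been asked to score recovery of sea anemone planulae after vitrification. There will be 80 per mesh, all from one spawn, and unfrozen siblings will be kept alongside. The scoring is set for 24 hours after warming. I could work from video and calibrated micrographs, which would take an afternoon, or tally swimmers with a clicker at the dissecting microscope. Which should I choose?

The obvious worry is counting larvae that twitch briefly and then die, but the overnight wait deals with those. What bothers me more is that a tally assumes that the units stay in one piece. If a treatment divides something whose parts can carry on living, the number of living things can rise even as damage mounts. These planulae are ciliated all over, so a piece might well swim. I would click it as a survivor and overrate the method.

Coral larvae apparently do this after vitrification, breaking into small, normal-looking swimmers that inflate survival despite a correct starting count. For anemones that is only a suspicion, but images can test it and a clicker can't.

So I'll take the afternoon. From the video I'll accept only normally shaped animals that travel forward, leaving out spinners and ragged scraps. I'll measure the outlines of swimmers and unfrozen siblings, aiming for about 100 each, and compare estimated volumes. Splitting should shift the thawed group downward. I'll treat each swimmer as one surviving larva only if the distributions agree, and otherwise report swimmer yield with the ratio of medians.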